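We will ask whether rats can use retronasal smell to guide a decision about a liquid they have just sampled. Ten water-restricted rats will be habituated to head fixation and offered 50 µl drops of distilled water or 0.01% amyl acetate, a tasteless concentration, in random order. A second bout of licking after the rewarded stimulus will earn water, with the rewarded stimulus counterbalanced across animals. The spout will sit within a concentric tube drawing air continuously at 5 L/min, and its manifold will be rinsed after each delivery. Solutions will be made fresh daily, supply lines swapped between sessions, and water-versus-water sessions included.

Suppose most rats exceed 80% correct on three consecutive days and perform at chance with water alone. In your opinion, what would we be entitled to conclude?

The air drawn around the spout is the critical detail. Amyl acetate is volatile, and a rat that could sniff the drop through its nostrils could solve this task without using retronasal smell. For that to explain the result, enough vapour would have to escape against the suction to guide most trials. A flow of 5 L/min is roughly twenty times a resting rat's minute ventilation, and it surrounds a source consisting of just 50 µl of dilute solution. Vapour is therefore carried away from the nose, while head fixation stops the animal from moving to a better sniffing position. Once licked, the drop is warmed inside the mouth, from which its vapour can reach the nasal cavity during exhalation. Sniffing at the spout is an unlikely explanation for sustained accuracy above 80%.

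The other cues are well covered. The concentration is tasteless, rinsing limits carryover, and counterbalancing deals with any inherent preference. Swapping the lines and obtaining chance performance with water alone argue against valve sounds, timing or other features of delivery. Three consecutive days at that accuracy, in most animals, would also be far beyond luck with ordinary session lengths.

You would be entitled to conclude that rats can detect 0.01% amyl acetate in a liquid they have sampled and use it to guide a learned licking decision, with retronasal olfaction as the well-supported route.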